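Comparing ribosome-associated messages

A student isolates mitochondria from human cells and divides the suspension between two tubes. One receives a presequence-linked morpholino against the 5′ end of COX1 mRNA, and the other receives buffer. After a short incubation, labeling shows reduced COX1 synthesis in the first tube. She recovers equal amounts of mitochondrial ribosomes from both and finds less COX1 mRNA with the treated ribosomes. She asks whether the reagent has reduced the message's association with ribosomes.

Her straightforward reading is sound. The result would be ambiguous had she treated living cells, where a morpholino that blocks COX1 translation can bring about a fast, deep fall in the transcript itself. Ribosomes would then carry less COX1 mRNA partly because less existed. An internally binding morpholino causes no such fall, which suggests that impaired translation is responsible. The explanation remains uncertain, since ribosome inhibitors lower this RNA in some laboratories and raise it or leave it alone in others. Anyone working in cells should therefore check both abundance and new protein synthesis for each target.

This student added the reagent after isolating the mitochondria. Silencing under those conditions leaves mRNA levels unchanged, and her labeling has already confirmed the block.

She can proceed with the usual comparison. For each tube, she divides the COX1 signal by the recovered mitochondrial ribosomal RNA signal, and then divides the treated value by the buffer value. A ratio reproducibly below one, with untargeted messages near one, supports a selective reduction in ribosome association.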